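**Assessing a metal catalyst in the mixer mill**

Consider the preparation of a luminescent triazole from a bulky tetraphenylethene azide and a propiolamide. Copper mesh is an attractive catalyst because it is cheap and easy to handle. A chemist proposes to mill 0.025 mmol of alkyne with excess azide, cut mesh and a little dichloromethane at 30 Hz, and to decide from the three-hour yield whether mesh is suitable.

That test badly understates what mesh can do, returning about one tenth of the attainable triazole. Although the copper is already metallic, sodium ascorbate approximately triples the three-hour yield of this coupling. Prolonging the ascorbate run to eight hours more than doubles it again.

First verify the azide's stability to heat and impact, and remove leftover sodium azide, which forms explosives with copper or dichloromethane. Then include 1.0 equivalent of sodium ascorbate (5.0 mg) and mill for 6–8 hours, taking eight when yield is the priority. Judge the mesh on that run.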